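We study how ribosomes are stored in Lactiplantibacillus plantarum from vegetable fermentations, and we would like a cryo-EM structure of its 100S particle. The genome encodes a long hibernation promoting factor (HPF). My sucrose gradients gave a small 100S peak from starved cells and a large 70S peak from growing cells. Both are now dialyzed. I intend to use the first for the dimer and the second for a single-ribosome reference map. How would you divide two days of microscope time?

Screen both samples before dividing the time, because your plentiful 70S material may also supply dimers. A gradient reports what particles were during the spin. Long HPF forms a stable pair, and a lone ribosome bearing that pair probably recruits an unoccupied ribosome afterward. This explanation is inferred, and the behavior may differ in your species.

1. Mark dimers (D) and monomers (M) by eye in screening images from each sample. Calculate the on-grid paired fraction as 2D/(2D+M), and allocate time by usable dimers per image.
2. Compare automatic picks with your marks. A dimer has little mass at its middle, so switch to manual picking if boxes drift and monomers survive classification.
3. Verify that partners meet reproducibly through their 30S subunits.
4. Classify all dimers jointly, tracking their source, and merge them if both sources populate the same classes.
5. Refine with a soft mask around one ribosome or subunit, since the partners can rotate.

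If your reference must be free of dimers, prepare it from a mutant without HPF or its C-terminal dimerization domain.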